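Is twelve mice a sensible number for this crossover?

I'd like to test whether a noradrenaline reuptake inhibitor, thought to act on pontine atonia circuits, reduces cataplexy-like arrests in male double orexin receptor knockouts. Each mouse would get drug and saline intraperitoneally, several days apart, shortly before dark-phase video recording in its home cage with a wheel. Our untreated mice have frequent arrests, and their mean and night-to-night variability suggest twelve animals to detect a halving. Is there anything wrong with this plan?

Most people would start with a randomized, saline-controlled crossover, and that is the right choice here.

Planning from untreated counts becomes dangerous when narcoleptic mice have a cannula implanted in the pons and receive an infusion shortly before recording. That combination can nearly abolish arrests even with vehicle alone, for reasons nobody has established. Such a study needs its vehicle rate measured in implanted mice before the sample size is fixed, or there may be nothing left to suppress.

Your doses go in intraperitoneally. Arrests stay frequent enough after saline by that route for suppression to be detected. The drug's proposed site of action doesn't alter this, because your control sessions involve neither a pontine implant nor an infusion.

I would run it as follows.

1. Write down your definition of an arrest and your inclusion criteria before dosing. Make arrests per session the primary outcome.

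2. Confirm that your power calculation used the variability of differences within mice, since each animal is its own control.

3. Randomly assign six mice to drug first and six to saline first. Leave a washout long enough for the compound and any active metabolites to clear.

4. Keep injection volume, handler, clock time, wheel access and recording length the same in both sessions.

5. Have the videos scored by someone who doesn't know the treatment. Note activity as well, so that you can recognize sedation.

6. Compare drug with saline within each mouse, using a paired analysis or a count model with terms for mouse and period. Report the effect with its confidence interval. The untreated recordings serve for planning, while saline supplies the comparison.

You have no need for a staged surgical pilot or a large discount on the expected rate. Go ahead with the crossover in your twelve mice.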